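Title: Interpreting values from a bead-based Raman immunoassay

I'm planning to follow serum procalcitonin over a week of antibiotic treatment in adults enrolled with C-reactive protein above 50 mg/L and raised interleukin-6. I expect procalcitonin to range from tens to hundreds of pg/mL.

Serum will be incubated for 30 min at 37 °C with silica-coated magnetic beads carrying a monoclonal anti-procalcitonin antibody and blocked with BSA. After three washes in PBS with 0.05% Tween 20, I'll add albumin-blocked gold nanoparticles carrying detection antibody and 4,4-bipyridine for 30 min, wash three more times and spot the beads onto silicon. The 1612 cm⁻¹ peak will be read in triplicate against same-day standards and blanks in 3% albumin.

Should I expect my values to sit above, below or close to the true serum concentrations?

Let's start with what has to happen for us to see a signal. A gold probe must stay attached to a bead through three washes, and the intended link is procalcitonin held between two antibodies. So we should ask what else could make that link, and what could prevent it.

The tempting worry is C-reactive protein. At 50 mg/L against 100 pg/mL of procalcitonin, we have a 500,000-fold excess by mass, so even slight bridging could matter. But it would have to stick to a blocked bead, survive three detergent washes and then bind a blocked probe. It is unrelated to procalcitonin, and we remove the serum before the gold arrives, so both binding steps are unfavourable. Interleukin-6 is also unrelated and is usually only in the pg/mL to low ng/mL range. Neither is likely to add appreciable signal.

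Next we have the calibration matrix. Serum is more viscous and complex than 3% albumin, which could slow capture during a 30 min incubation and pull our readings down. However, the albumin supplies a fair share of the protein load, the beads are dispersed through the sample, and detection takes place after washing in both cases. We would expect a modest recovery difference, small beside the severalfold changes we want to follow.

Finally, heterophilic antibodies or rheumatoid factor really can bridge two assay antibodies. That would give us an occasional patient with stubbornly high values, without shifting the whole cohort. We can check such a sample by dilution or by adding nonimmune IgG.

So we should expect values close to the true concentrations, provided they lie above our quantification limit, with the poorest precision in the tens of pg/mL. Spike recovery of roughly 80 to 120% in a few patient sera would support the albumin calibration, and we can run the assay as planned.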